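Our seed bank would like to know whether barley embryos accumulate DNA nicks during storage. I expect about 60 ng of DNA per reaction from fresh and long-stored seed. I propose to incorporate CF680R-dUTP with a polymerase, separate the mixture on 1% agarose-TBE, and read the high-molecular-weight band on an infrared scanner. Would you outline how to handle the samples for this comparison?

Your band will get its light both from nucleotide incorporated at nicks and from dye-stock impurities that run alongside DNA. Bench experience, though limited, consistently finds these in CF680R-dUTP, so even unlabeled barley DNA could appear damaged.

For each batch, put a crude mix containing DNA and the full dye amount, but no polymerase, next to your weakest sample. For the measurement itself, spin every stopped reaction through a P30 gel-filtration column, including a duplicate of that control. Compare seed lots by fluorescence per unit of DNA once the cleaned control is negligible beside your faintest band.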